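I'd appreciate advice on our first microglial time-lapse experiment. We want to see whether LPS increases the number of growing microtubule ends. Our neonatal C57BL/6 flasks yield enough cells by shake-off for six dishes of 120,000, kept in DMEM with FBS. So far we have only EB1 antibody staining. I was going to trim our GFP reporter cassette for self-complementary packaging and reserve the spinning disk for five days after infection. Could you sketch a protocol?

Serum-grown microglia from newborn mice are permissive to AAV-DJ, and even a single-stranded genome gives usable expression within two days. Trimming the cassette is therefore unnecessary, and your booking is three days later than it needs to be.

Have the intact plus-tip reporter packaged in that catalogue capsid behind CBh. Put the cells on collagen IV-coated glass, with 10% FBS and 10 ng/mL CSF-1 in their DMEM. Multiply 120,000 cells by 5 × 10^4 to get 6 × 10^9 genomes per dish, or 6 µL at 10^12 per mL. Reserve the microscope for two days after infection, no later than day four on glass. Look for low, consistent labeling, and resist increasing the dose for prettier pictures. Take five-minute movies before LPS and about four hours into treatment, when counts should peak.

Reports from other labs are inconsistent, so use your first harvest to test this dose and threefold steps around it. Also run Il1b, Nos2 and Ptgs2 qPCR, where infected cells should resemble untreated ones and LPS provides the positive control.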